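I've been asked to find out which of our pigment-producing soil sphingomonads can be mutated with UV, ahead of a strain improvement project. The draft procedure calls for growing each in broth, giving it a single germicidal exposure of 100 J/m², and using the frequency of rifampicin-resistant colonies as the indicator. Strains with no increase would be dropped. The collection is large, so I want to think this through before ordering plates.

Each resistant colony will descend from a cell that was already a mutant or became one during the experiment, and whose descendants grew and reached my plate. I only see induction when the added mutants stand out above the spontaneous ones, and that comparison belongs to the particular dose I used.

This matters because more UV does not always give a bigger signal. In exponential-phase Pseudomonas fluorescens and P. putida, mutagenesis that is unmistakable at 5 J/m² can dwindle or vanish at 100. A UV-tolerant control stays positive all the while. My organisms belong to another genus, so I should treat this as a real possibility and check it. Otherwise I might throw away perfectly usable strains.

A pilot is cheap. I'll pick a few strains, including UV-sensitive ones if we have them, and grow at least three independent cultures of each to exponential phase in their usual medium. I'll split every culture three ways, for 0, 5 and 100 J/m² at 254 nm, keeping the liquid depth constant. Known strains with and without Pol V will go through all the doses too.

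Right after exposure I'll plate for survival. The rest gets time to regrow, overnight or longer for slow growers, before plating with and without rifampicin at a concentration that stops the parent. Resistant cells per ml divided by viable cells per ml gives me the frequency. That frequency divided by the untreated one gives me the fold induction.

I won't turn these numbers into claims about polymerases, given that even in Pseudomonas a Pol V carrier can look negative and a noncarrier can respond. Nor will I assume that 5 J/m² is ideal here. A strain that stays at baseline under both exposures, with the controls behaving, gets additional doses.

Any strain clearly positive at 100 J/m² stays in the project. If the pilot shows the lighter exposure finding responses that the heavier one misses, I'll screen the collection with both before dropping anything.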